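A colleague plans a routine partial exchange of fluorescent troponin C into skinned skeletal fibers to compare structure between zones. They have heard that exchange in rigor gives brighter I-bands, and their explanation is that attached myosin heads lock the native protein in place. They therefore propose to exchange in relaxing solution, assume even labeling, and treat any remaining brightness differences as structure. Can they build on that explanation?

Measure the labeling pattern, whichever solution is used. Record sarcomere length during exchange, measure the point spread function (PSF), and compare total intensity with a uniformly labeled model blurred by it. A match justifies uniform density, while a mismatch calls for a separate density in each zone.

The explanation is possible but too uncertain to replace that check. Rigor attachment may affect exchange, but protein may also reach uncrowded sites more easily, and relaxed filaments still overlap. The bright I-band is known for partial rigor exchange in rabbit psoas, with results differing between labs, so relaxed exchange needs its own profile.

Structure should come from the four excitation and emission polarization combinations. They yield P2 = (3⟨cos²θ⟩ − 1)/2, for probe angle θ to the filament, regardless of overall brightness. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ρ the density and ⊗ convolution, and confirm that zonal values survive both density models.

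Go ahead with measured labeling and fitted P2, and drop the assumption that relaxation evens out the label.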